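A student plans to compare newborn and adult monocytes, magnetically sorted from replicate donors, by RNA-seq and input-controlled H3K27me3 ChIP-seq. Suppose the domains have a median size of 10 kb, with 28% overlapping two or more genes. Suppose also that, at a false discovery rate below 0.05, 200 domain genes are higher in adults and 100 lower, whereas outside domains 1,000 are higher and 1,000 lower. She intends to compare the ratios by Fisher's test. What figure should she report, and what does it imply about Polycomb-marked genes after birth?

Let's put up the table. Among changing genes, the odds of being higher in adults are 200/100 inside domains and 1,000/1,000 outside, giving an odds ratio of 2. Its logarithm is 0.69, with a standard error of 0.13, so we are about 5.3 standard errors from no association.

Fisher's test treats genes as independent, whereas neighbours sharing a domain may move together. To lose significance, though, we would need the variance inflated about sevenfold. With a median domain of 10 kb and only 28% covering multiple genes, a rough allowance is 1.5-fold, and even doubling leaves us near 3.8 standard errors.

Next, what might fail to cancel? A general normalisation shift affects both rows, but sorting impurities matter more for marked genes, which are often nearly silent in monocytes. We would need about 100 spurious adult-higher calls concentrated in domains to explain the result. That would take a consistent excess of other lineages in adult preparations, whereas the characteristic newborn contaminants, nucleated red cells and progenitors, would push the other way. We can check lineage markers in the RNA-seq, but nothing given points to that explanation.

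She should report an odds ratio of 2.0, with a 95% interval of about 1.5 to 2.6 and a nominal P of roughly 10⁻⁷. Among genes that change, 67% of marked genes are higher in adults, against 50% elsewhere. That fits a relaxation of Polycomb repression at some genes after birth, although showing loss of the mark requires comparing their ChIP signal between ages.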